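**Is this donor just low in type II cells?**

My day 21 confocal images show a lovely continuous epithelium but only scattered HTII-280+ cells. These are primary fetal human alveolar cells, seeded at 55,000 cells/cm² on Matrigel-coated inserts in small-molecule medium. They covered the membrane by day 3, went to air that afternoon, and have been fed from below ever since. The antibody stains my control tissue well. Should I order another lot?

**Best answer**

Sparse staining like this can arise when air exposure starts before the type II population has built up. The type I-like sheet closes first, and type II cells accumulate afterward, more readily under liquid. Before replacing the lot, reseed and keep both chambers filled until day 14. Then give the cultures 7–14 days in air to mature their junctions and surfactant production. The size of the gain is uncertain, so include some inserts lifted on day 3, harvest everything together, and compare HTII-280+ cells per total nuclei and per area.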